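Faced with breast cancer cells that scarcely respond to estradiol, a cell biologist would naturally assume that background estrogen has already saturated them. In medium left for days, the likelier culprit is a buildup of the cells' own secretions. A flat comparison can reflect what has collected in the vessel.

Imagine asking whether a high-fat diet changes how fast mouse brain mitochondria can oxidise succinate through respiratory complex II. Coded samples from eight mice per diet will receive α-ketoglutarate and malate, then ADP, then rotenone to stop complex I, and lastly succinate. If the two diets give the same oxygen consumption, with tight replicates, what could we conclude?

These samples also work in their own leftovers, which can restrain every replicate very reproducibly. Diet stands where the hormone stood, and the interfering substance is probably oxaloacetate, a metabolite that blocks complex II. Low, matching rates could be mistaken for proof that diet does nothing. Unlike the unidentified secretions, this suspect has a known chemical exit: glutamate removes it, while α-ketoglutarate promotes its formation.

We could conclude only that the rates match in that mixture. Substrates given before rotenone still count, and in brain, α-ketoglutarate yields succinate rates at least 40% below those with glutamate. The evidence is limited, but differences of a fifth can disappear. Report that possibility, and repeat with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate, before saying whether the diets differ in capacity.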